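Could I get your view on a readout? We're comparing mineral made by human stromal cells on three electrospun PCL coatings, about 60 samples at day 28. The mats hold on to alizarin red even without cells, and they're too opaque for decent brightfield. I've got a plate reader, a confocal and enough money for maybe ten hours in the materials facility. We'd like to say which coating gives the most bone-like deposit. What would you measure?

I'd measure acid-extractable calcium and phosphate for the amount and composition of mineral, then spend the facility hours on Raman and a little SEM to judge how bone-like it is. The coating with the most calcium may simply be the best at precipitating it, so include cell-free mats of each coating kept in osteogenic medium for the full 28 days.

1. Rinse the mats in Tris-buffered saline (PBS adds phosphate) and cut them into equal pieces with a biopsy punch, so each supplies several readouts.
2. For all 60, extract one piece in 1 M HCl for 48 hours at 37 °C and run a cresolphthalein calcium assay at about 570 nm, plus a malachite green phosphate assay. Subtract the matching cell-free values. A molar Ca/P well below bone's 1.63 suggests nonspecific precipitation, but this screen may not hold on scaffolds, so check it against real bone and your Raman. Report calcium per area alongside PicoGreen DNA from a separate piece, since acid damages DNA.
3. Use about six hours for Raman, ideally at 785 nm, on three mats per coating plus cell-free controls, with around ten spots each. Ethanol-fixed, unstained pieces are suitable. Look for apatite phosphate near 960 cm⁻¹ together with collagen signals, and compare peak width and mineral-to-matrix ratio against a piece of real bone. PCL overlaps the carbonate band near 1070 cm⁻¹, so subtract its spectrum and treat carbonate ratios cautiously.
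4. Use about three hours for SEM with EDS, keeping one spare. Fine mineral along collagen fibrils is more convincing than a crust on bare PCL. A Ca/P ratio near 1.5 to 1.7 supports apatite but doesn't prove it is bone-like. Carbon coat, because gold interferes with the phosphorus peak.
5. On the confocal, image collagen I immunostaining with OsteoImage, checking background on cell-free mats. Avoid xylene and acetone, which attack PCL.

If Raman is unavailable or the coatings fluoresce, ATR-FTIR on dried mats is a quick substitute, though it loses the spatial detail and can miss precipitation. If ratios are low throughout with 10 mM beta-glycerophosphate, pilot 3 mM sodium phosphate (pH 7.4) instead, for a lower, steadier dose. I'd choose the coating with the most cell-dependent, collagen-associated apatite, ideally consistent across three donors.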